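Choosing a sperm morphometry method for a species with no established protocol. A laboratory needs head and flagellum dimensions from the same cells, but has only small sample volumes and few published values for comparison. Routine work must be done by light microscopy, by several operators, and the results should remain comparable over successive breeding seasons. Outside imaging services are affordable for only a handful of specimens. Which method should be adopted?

Adopt fixed, unstained wet mounts under phase contrast, measured from calibrated photographs. This uses little sample, avoids drying and staining artefacts and shows head and flagellum together.

1. Fix a few microlitres in about 2% glutaraldehyde in an isotonic buffer, checking against fresh cells for swelling or coiling.
2. Photograph whole cells at 40× and their heads at 100× oil, calibrating with a stage micrometer.
3. Measure about 30 intact cells per male in ImageJ, using written landmarks.
4. Have all operators measure the same coded reference images each season.
5. Spend the outside budget on scanning electron microscopy of a few specimens to confirm landmarks and dimensions, allowing for shrinkage.

If only bright field is available, or permanent slides are essential, compare two or three stains on split samples. Keep the most repeatable one that shows whole tails and matches unstained or electron microscopy head sizes, since a stain can distort consistently. Spermac is worth including: in Russian sturgeon it shows both parts well, whereas Diff-Quik and plain eosin swell heads before tails become clear.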